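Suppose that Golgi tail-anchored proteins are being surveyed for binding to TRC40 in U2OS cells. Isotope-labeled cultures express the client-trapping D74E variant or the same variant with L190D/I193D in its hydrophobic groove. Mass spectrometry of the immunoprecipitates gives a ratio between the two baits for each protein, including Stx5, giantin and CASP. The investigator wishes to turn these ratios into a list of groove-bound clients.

The usual filter discards whatever still binds L190D/I193D, wrongly assuming that this groove accepts nothing. Ordinary clients such as Stx5 decline, regardless of backup pathways, but giantin and CASP, which carry a central transmembrane histidine, persist or increase. Flag such histidines beforehand, then add the opposite-charge bait D74E/L190K/I193K and compare client-to-bait ratios with D74E. If a retained protein is lost with lysines, charge-sensitive groove binding is likely. If it survives both changes, as CASP does, consider another binding mode. Histidine predicts retention on limited evidence, and mutating it tests the cause.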